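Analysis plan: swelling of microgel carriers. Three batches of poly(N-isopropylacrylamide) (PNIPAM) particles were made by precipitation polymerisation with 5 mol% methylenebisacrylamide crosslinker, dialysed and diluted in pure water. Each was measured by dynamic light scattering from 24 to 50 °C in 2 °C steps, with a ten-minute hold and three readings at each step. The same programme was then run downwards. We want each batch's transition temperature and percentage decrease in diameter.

The stepped data will supply both quantities. Gradual warming can understate shrinkage when PNIPAM is uncrosslinked, because loose chains can regroup into particles whose size is set by how quickly they pass through the transition. Such samples need a separate, direct jump from cold to hot. These batches contain methylenebisacrylamide, which ties each particle into one covalent network. A network of this kind generally reaches an equilibrium size at each temperature, so steps with holds are appropriate.

1. We will check that the three readings at each step show no drift, then average them.
2. We will plot hydrodynamic diameter against temperature and overlay the cooling curve to confirm reversibility.
3. We will take the temperature of steepest decline as the transition, noting that the 2 °C spacing limits its precision.
4. We will calculate the decrease as 100 × (1 − diameter at 50 °C/diameter at 24 °C).

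The report will give the medium, concentration, temperature programme and distribution weighting. No further heating runs are needed.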